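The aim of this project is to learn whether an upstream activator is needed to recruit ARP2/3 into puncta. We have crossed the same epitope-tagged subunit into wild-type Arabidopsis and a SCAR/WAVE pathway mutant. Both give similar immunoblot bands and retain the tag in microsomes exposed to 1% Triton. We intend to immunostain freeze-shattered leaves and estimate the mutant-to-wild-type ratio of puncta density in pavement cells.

**Preparation.** The ratio is meaningful only if both genotypes retain the complex. Detergent can strip it from aldehyde-fixed cells regardless of the fractionation result, and changing to saponin is not an established cure. All leaves will therefore be crosslinked for 20 minutes in freshly diluted 400 µM MBS before meeting any aldehyde. An hour in 200 µM MBS with 2% formaldehyde and 0.5% glutaraldehyde will follow. Both room-temperature solutions will use 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton at pH 6.9. After washing and shattering, permeabilization will use 0.1% Triton.

**Quality checks.** The extent of loss without MBS is unknown, so each genotype will be piloted with and without it, beside untagged controls, under fixed imaging settings. Actin co-staining will identify cells open to antibodies. Actin can preserve poorly in activation mutants, and unequal preservation will halt the quantitative comparison.

**Estimation.** We will average density within plants, divide the mutant mean by the wild-type mean, and bootstrap plants for a confidence interval. Persisting puncta will not be taken as evidence of nucleation.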